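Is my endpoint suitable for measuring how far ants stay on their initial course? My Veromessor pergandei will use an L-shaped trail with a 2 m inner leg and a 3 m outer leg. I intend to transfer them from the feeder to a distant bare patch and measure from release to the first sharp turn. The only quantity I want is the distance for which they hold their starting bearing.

Yes, that endpoint measures exactly what you want. It causes trouble on trails like yours when someone treats it as the onset of search, because these ants go on to walk roughly along the inner leg's bearing before scattering at a second turn. You are asking only how far the starting bearing is held, and that ends at the first turn whichever behaviour follows.

Fix the criterion in advance as a change of more than 60° maintained over at least 20 cm. Follow each ant far enough to confirm it, then measure the distance and heading from her release point to where the change began. Give the mean distance and its spread, along with the outer leg's length and homeward bearing for context. When choosing your patch, expect runs of roughly 1.5 to 2.25 m and leave room for longer ones.

You have no need to analyse later segments. Go ahead with your cutoff, and call the variable "distance on the initial bearing".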